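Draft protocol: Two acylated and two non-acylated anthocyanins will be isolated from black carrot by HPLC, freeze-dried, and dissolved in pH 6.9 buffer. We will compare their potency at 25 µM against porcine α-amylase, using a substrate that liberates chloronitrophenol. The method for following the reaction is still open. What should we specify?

Comments: An optical method would have to detect the product amid everything that each isolate brings with it. Neighbouring substances can change a molecule's response, and a blank lacking that molecule cannot reveal the change.

Black carrot isolates, acylated or not, can overstate chloronitrophenol release at 405 nm, conceivably through co-purified material. Real inhibitors may then look inactive even after enzyme-free blanks are subtracted. Evidence across laboratories is mixed, so build in a check before ranking.

1. Equilibrate the isolates at assay pH for an hour and measure optical rates, treating any at or above the control as unresolved.
2. Load a calorimeter with about 1 mM substrate at 37 °C, with or without 100 µM isolate.
3. Inject enzyme to about 5 nM. Look for reduced initial power and a prolonged reaction, with similar total heat.
4. Repeat at 25 µM. If only heat reveals inhibition there, rank all four by calorimetry.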